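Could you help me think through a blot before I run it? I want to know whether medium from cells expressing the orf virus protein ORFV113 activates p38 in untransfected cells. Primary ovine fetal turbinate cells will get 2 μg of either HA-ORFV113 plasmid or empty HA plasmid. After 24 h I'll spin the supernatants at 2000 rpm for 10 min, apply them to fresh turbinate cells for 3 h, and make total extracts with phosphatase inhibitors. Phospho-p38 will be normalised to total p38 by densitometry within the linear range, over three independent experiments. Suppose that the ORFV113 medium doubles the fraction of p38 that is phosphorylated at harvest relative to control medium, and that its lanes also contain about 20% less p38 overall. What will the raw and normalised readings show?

The phospho-p38 band reflects the amount of p38 multiplied by the fraction phosphorylated, so the question is whether any handling step upsets that product.

Your low-speed spin removes cells but leaves vesicles, soluble factors and any remaining transfection complexes. Those complexes could stress or transfect the recipients. However, the empty-plasmid medium carries a similar load, and 3 h allows little new ORFV113 expression, so they are unlikely to create a twofold difference. ORFV113 could also make the donor cells release another p38 activator. That would matter if you claimed that the protein acts directly, but your question concerns the medium, and the readings would be the same either way.

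If you strip and reprobe, leftover phospho signal could inflate the total band and shrink the ratio. This would take substantial carryover, which a secondary-only check would reveal and two-colour detection would avoid.

Relative to control, expect raw phospho-p38 at about 1.6-fold (2 × 0.8), total p38 at 0.8-fold and the normalised ratio at about 2.0-fold (1.6 ÷ 0.8). The raw band understates the activation, and your normalisation recovers the doubling whether the lower total comes from loading or from less p38 per cell.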